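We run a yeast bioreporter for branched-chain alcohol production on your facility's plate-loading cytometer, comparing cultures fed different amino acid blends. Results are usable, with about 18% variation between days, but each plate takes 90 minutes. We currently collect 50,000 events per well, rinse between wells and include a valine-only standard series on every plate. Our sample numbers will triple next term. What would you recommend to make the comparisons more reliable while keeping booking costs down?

I'd cut to 10,000 gated single cells per well and put shared reference samples on every plate. That count is ample for a median, and your 18% variation is much more likely to come from cultures or instrument drift.

- Check where the time goes. If rinsing and mixing dominate, fewer events won't save much. Run a bright well followed by buffer, and if carryover is below about 1%, rinse only between sample groups.

- Keep the valine series, trimmed to about five levels in duplicate. Add a reference blend in triplicate, normalise to it, and run beads each session at fixed settings to separate instrument drift from biology.

- Fix the inoculum density and harvest time, randomise positions, and spread each blend's biological replicates over three days. Put references at the start, middle and end to catch drift while cells wait.

- Check a few contrasting blends by GC, since leucine and isoleucine yield different alcohols from valine and the reporter may respond unequally.

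- Even amino acids giving no signal alone might change the valine response through uptake or regulation. Test once with no addition, subsaturating valine, the blend minus valine, and both together. If valine's increment changes beyond replicate scatter, calibrate in that background and confirm rankings by GC.

Before next term, run one plate both ways and adopt the faster settings if medians agree within about 5%. You need 30 minutes per plate to hold costs level at triple the plates. Keep higher counts only where rare subpopulations matter.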